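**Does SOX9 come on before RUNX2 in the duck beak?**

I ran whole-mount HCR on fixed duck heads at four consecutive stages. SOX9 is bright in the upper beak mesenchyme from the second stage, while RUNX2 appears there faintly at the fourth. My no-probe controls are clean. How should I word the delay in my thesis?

**Best answer:** Hold off on claiming one. Intact fixed heads can hide faint early expression, making the weaker gene look late. Freeze unfixed heads in OCT, cut serial 12–20 µm sections through the beak, fix on the slide, and run HCR for both genes. Include the stages that looked blank, going younger until the sections are negative too. Count signal only if it exceeds no-probe controls in adjacent sections and several embryos. Adding probe or finding RUNX2 elsewhere cannot replace this check. If both genes first appear together, write that their order is unresolved.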